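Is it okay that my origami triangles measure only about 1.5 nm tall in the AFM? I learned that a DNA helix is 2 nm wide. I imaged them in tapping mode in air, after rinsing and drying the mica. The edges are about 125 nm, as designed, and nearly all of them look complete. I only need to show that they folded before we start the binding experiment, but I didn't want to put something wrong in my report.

Yes, that's completely normal. A single layer of DNA origami imaged in air usually measures about 1 to 1.5 nm tall. The 2 nm figure is the diameter of a hydrated helix in solution. On mica, the DNA is dried, held against the surface and slightly compressed by the tip, and a thin layer of water and salt can reduce the apparent height further.

The outline is what shows that they folded. Complete triangles with edges matching the designed 125 nm are good evidence, so there's no need to repeat the imaging before you start the binding experiment.

For the report, you could write: "Tapping-mode AFM in air showed well-formed triangles with edges of approximately 125 nm, consistent with the design. Their apparent height was approximately 1.5 nm, as expected for dried single-layer DNA origami on mica." Include an image with a scale bar and height scale. If you can, count about 100 triangles across a few fields and give the percentage that are complete.

If you'll also read out the binding by AFM, image a sample without the binding partner in the same session, and measure bound features relative to the neighbouring origami surface, since apparent heights shift with the tip, settings and humidity.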